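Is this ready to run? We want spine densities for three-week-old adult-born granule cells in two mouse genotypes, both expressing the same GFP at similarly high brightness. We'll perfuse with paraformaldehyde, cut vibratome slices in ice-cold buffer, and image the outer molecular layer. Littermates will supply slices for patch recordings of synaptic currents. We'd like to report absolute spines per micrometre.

Best answer: Many would ask about missing thin spines in the dimmer group, but your labels are bright and matched.

What caught my eye was cutting tissue before measuring a changeable structure, because cells can reshape themselves when handled. Immature granule cells patched and filled in acute slices can come out about 45% below perfusion-fixed density despite intense labelling, the opposite of the gain in sliced CA1. New spines possibly withdraw, and genotype ratios would then be more portable than absolute values.

However, such a response needs a living cell. The neurons you will count are fixed before the blade reaches them, and all the patching happens in other animals. Go ahead as written, and report your densities directly as perfusion-fixed values.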